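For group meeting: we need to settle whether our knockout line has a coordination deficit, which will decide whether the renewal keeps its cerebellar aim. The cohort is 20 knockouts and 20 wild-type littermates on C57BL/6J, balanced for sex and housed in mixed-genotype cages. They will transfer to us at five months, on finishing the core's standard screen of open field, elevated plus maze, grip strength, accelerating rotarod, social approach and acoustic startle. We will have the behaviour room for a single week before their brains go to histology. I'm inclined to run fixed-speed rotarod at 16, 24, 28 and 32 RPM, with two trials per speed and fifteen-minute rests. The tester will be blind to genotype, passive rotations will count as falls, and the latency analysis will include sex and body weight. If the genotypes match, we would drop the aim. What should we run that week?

A match between genotypes would cost us an aim, so we need a test on which a mild cerebellar deficit would show. Blinding and littermates deal with the obvious biases, weight is in the model, and counting passive rotations stops clinging from passing as coordination. The open field, maze, social and startle tests will accustom the mice to handling, but should teach them little about foot placement.

The core's accelerating rotarod is different, because it trains the mice while measuring them. Every animal will arrive having practised on a rod, probably through much of our speed range. Mildly impaired mice can improve with practice or adopt a stance that keeps them aboard, and latency to fall cannot distinguish that from normal stepping. Equal exposure doesn't protect us if wild types plateau while knockouts catch up. We can't say how much a short screen would hide, and 32 RPM might still separate them, but a null would be ambiguous. We would also have spent our only week largely repeating a measurement the core already holds.

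A narrow beam would be new to them, and it reveals errors even in mice that complete the crossing. It needs some training too, but we can confine that to a wide beam. Anxiety or weakness could affect performance, so slips are a better endpoint than crossing time, and the maze and grip results will help us interpret them.

Let's run the balance beam in place of fixed-speed rotarod, with two days of wide-beam training followed by two days of filmed crossings on 12 and 6 mm beams. Hindfoot slips per step, scored blind and adjusted for sex and weight, will be the primary outcome. We should also get the core's trial-by-trial rotarod data, and drop the aim only if those curves match and the beam's confidence interval excludes a deficit worth pursuing.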